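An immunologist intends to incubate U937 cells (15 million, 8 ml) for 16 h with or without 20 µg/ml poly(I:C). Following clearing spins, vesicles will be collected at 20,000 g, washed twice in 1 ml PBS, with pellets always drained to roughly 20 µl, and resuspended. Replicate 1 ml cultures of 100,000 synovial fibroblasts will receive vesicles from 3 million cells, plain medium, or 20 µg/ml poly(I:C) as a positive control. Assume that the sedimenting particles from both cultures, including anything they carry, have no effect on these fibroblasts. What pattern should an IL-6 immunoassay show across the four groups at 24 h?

If the particles and their cargo do nothing, I need to ask whether anything else reaches the fibroblasts. The obvious candidate is dissolved poly(I:C) left around the pellet, since synovial fibroblasts respond to it and it could masquerade as a vesicle effect.

The first 20 µl residue holds about 400 ng. Each 1 ml wash cuts that roughly fiftyfold, leaving 8 ng and then 0.16 ng. Each culture gets a fifth of the preparation, so I arrive at roughly 0.03 ng/ml, some 600,000-fold below the positive control. I would expect a response to naked poly(I:C) to need roughly tens of ng/ml or more. Even splitting the harvest among eight tubes, each with its own residue, leaves a wide margin. Soluble U937 cytokines, including IL-6 itself, are diluted just as much, and any poly(I:C) that sediments with the particles is covered by the assumption of inactivity.

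I therefore expect three groups to be indistinguishable: plain medium, vesicles from untreated cells and vesicles from poly(I:C)-treated cells should all show the fibroblasts' basal IL-6 secretion, which need not be zero. Only the direct 20 µg/ml poly(I:C) control should be clearly elevated.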